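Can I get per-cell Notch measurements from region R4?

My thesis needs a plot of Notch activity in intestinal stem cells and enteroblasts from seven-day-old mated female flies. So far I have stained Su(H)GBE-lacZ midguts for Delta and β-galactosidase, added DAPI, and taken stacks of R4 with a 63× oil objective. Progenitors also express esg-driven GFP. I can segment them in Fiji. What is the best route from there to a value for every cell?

You will need new guts carrying E(spl)mβ-lacZ. Your present reporter shows enteroblasts but misses the low Notch activity of stem cells, so even perfect segmentation would give you mostly background for them. With mβ, expect faint stem cells and far brighter enteroblasts.

Stain three groups together: mβ flies, flies without lacZ, and mβ flies with Notch RNAi controlled by esg-Gal4 and temperature-sensitive Gal80. Rear them at 18°C and give all adults the same period, up to a week, at 29°C. Keep reporter copy number equal in both mβ groups.

In Fiji, separate the small GFP-positive cells by Delta staining and shrink their three-dimensional masks. Each cell's value is its mean β-galactosidase intensity minus the median for that cell type in lacZ-free R4. If enteroblasts saturate, collect a second, lower exposure and cross-calibrate it. Plot without a positivity cutoff.

Trust the faint signal if RNAi largely erases it and normal stem cells away from bright enteroblasts still show it. The readout has no established linearity, so do not quote a fold difference in signalling.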